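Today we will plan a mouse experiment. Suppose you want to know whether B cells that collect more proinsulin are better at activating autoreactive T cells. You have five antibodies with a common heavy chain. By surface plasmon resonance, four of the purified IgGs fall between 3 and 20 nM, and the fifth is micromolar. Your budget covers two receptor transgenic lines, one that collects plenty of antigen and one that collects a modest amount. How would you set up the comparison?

The usual approach is to label the 3 nM clone high, label the 20 nM clone moderate, and start breeding. Its flaw is that soluble antibodies can rank differently as receptors, even with monomeric antigen and equal receptor numbers. Your labels could be backward, and your conclusion about T cells with them. Those numbers justify only setting the micromolar clone apart.

So put the candidates on B cells first. Culture marrow from RAG-deficient, heavy-chain transgenic mice in IL-7 and transduce each light chain, including one that gives a nonbinding receptor. Stain surface immunoglobulin with a Fab, which avoids crosslinking, and use one narrow gate throughout.

Now titrate singly biotinylated proinsulin from physiological levels to saturation, making sure to include mouse proinsulin. Repeat with unlabeled antigen, detected by a noncompeting antibody after quick, identically timed washes. Subtract background and divide by the value at saturation. That fraction reflects what the cell both caught and kept.

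Next, load labeled antigen, add excess unlabeled competitor, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Here is the decision that matters most. Assign your two lines by occupancy near physiological concentration, with half-life as support. If the cells contradict the chip, believe the cells.

Check signaling by preloading with low-nanomolar biotinylated antigen, adding avidin, and recording calcium, with anti-IgM as your positive control. Avoid ranking on huge doses of soluble antigen, which can favor a receptor that lets go faster. Then transfer cells into your intended strain, and about a week later stain spleen and draining nodes for bound endogenous antigen. Capture can depend on the host.

I should add that the evidence for reversals is narrow and comes from insulin. The cause is unknown, and isotype, membrane context, and measurement error could all contribute. Your order may hold, and the titration will tell you before you pay for mice.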